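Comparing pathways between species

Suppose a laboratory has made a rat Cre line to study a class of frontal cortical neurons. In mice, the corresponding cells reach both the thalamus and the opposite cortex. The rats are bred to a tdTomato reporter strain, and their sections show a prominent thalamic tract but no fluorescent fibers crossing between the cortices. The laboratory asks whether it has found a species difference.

A difference in labeling could produce the same picture. Modest fluorescence adds up in a tight bundle, while fine axons traveling separately may remain invisible. One conspicuous tract is therefore no sensitivity control for another. An inherited reporter also fills both cortices with local processes that cannot be told from incoming ones.

Test the rats as follows.

1. Deliver a strong Cre-dependent green label to one hemisphere. A starting point from mice is 200 nL of AAV2-CAG-Flex-ArchT-GFP, expressed for three to four weeks. Adjust the volume for rats.
2. Cover several source areas and include large injections, since a small negative injection says little.
3. Confirm that green somata carry tdTomato and stay within the intended layer and hemisphere.
4. Image serial sections of the callosum and the opposite cortex, beginning at the mirror site. Branches can appear without an identifiable crossing.

If nothing appears, report the areas and volumes tested, and seek support from single-axon reconstruction. Evidence for this reporter failure is narrow and comes from mice, so compare the two colors in your own rats to see whether it applies.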